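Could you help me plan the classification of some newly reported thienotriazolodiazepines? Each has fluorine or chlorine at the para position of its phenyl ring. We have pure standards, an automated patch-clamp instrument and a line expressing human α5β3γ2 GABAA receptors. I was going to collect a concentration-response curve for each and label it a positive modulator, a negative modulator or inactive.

A flat curve can belong to an active compound. At human α1β2γ2 receptors, some para-halogenated benzodiazepines show their inhibition only when flumazenil is added. Your scaffold and subtype are different, so treat this as a possibility to test.

Establish your line's GABA EC10 and check flumazenil against diazepam. Classify clear potentiators and inhibitors directly. For the remainder, collect paired 0.96–3000 nM curves, one containing 3000 nM flumazenil, across at least four independent experiments. Precede each GABA application with compound, keeping flumazenil in both stages of its arm. After normalising to the corresponding vehicle runs, look for a fall from the GABA-plus-flumazenil response.

Verify a fall within single cells by adding flumazenil and then 3000 nM compound to GABA, with time-matched flumazenil controls for rundown. Accept it when the current ends clearly under both preceding responses. Mere reversal of a flumazenil rise calls for repeating with a baseline-neutral antagonist.

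Use four labels in your table: potentiation, inhibition, inhibition in the presence of flumazenil, and no detectable modulation under these conditions.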